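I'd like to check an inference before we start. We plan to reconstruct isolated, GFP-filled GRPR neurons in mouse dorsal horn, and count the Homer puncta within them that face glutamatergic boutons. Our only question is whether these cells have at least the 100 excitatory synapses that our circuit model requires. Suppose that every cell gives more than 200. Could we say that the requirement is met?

You are counting structures through a marker, and markers can miss far more in some cell types than in others. That does happen here. Many synapses on GRPR neurons show little Homer staining, for no known reason, even though their neighbours stain well and Homer1 mRNA isn't reduced. Anyone estimating a total should use Cre-dependent PSD95-tagRFP alongside the fill.

For missed synapses to mislead you, however, adding them back would have to change your answer. You are asking only whether a minimum is reached, and each overlooked synapse would put the cell further above it.

So yes, that result would show that the sampled cells meet the requirement. Go ahead with Homer as planned, and report that each has at least the number you count.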